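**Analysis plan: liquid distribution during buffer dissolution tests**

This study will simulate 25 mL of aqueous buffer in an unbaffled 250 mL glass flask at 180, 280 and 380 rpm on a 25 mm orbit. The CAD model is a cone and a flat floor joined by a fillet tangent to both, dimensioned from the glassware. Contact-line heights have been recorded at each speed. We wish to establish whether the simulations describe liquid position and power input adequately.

Use the existing geometry and proceed with standard validation. Redrawing is needed when a base arc meets the cone with a change of slope, which can cost a centimetre or more of crest and tail height and introduce a spurious shoulder. Our fillet is tangent to the cone, so that cause is absent.

We will run a volume-of-fluid model with k-ω SST, 140 µm wall cells and rotating horizontal acceleration (2πn)²d₀/2, for frequency n in revolutions per second and orbit diameter d₀. Ordinary wetting values will be retained.

Heights at liquid fraction 0.5 will be plotted against angle from the centrifugal force, stepping from 0.05 to 1 mm off the wall until the outline stops changing. Leading edge, crest and tail will each be assessed. Crests that match or lie up to 3 mm low will pass, and tails will carry least weight because they merge into film.

Total viscous and turbulent dissipation will be checked against P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2), with Re = ρnd²/η, maximum inner diameter d, fill volume V, density ρ and viscosity η.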